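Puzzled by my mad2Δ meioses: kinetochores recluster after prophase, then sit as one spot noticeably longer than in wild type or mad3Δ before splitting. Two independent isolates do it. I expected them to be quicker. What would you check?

This is very likely real. In budding yeast meiosis I, mad2Δ lengthens the interval from prophase exit to kinetochore splitting, while mad3Δ doesn't, which points to a job Mad2 has beyond delaying anaphase. The speedup you expected comes afterward, in a shorter metaphase I, so report the two intervals separately or they will partly cancel. The cause of the delay is unsettled. Your interval includes pole separation, spindle assembly and attachment, and the spot alone can't tell you which step is slow.

The most useful check is to add a pole marker such as Spc42 in another color and film all three strains together every three to five minutes. Time reclustering, pole separation, kinetochore splitting and anaphase separately. For anaphase, use the onset of bulk Rec8 loss, or sustained spindle elongation checked against Rec8 in a companion strain. Avoid Cdc14 release here, because in mad2Δ it often comes before the kinetochores even split and would call anaphase too early. In your existing movies, see whether the time from splitting to full separation is shorter in mad2Δ, as expected.

If the poles separate on time but kinetochores stay bunched, particularly near one pole, suspect slow biorientation, since mad2Δ impairs homolog orientation much more than mad3Δ does. A homozygous centromere GFP dot will show whether homologs are late to pull apart or go to the same pole. If the poles themselves stay together, the delay lies in prophase exit or spindle assembly. Check Zip1 disappearance, or release from an inducible NDT80 block to see whether the delay survives synchronization. If Pds1 really persists longer after the spindle forms, look at APC/C activation instead.

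A shared strain problem is less likely, but worth excluding. Two isolates make a random aneuploidy less likely, but both could inherit something from one parent. Confirm the deletion by PCR, and test whether a single integrated copy of MAD2 restores timing. If it doesn't, backcross and remake the diploids from fresh spores. Make sure all strains carry the same kinetochore tag at the same dosage, since a mildly defective tag can matter more in mad2Δ.

If MAD2 rescues it, try mad1Δ next, again without relying on Cdc14. I'd expect a similar delay, reflecting a shared Mad1 and Mad2 function.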